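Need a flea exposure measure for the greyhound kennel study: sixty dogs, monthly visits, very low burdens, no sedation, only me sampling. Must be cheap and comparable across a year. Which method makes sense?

Use a timed comb count, with a wet paper score for flea dirt from the same combings. Greyhound coats comb easily, and at very low burdens the dirt will catch exposure that live counts miss. Paper also tends to reveal traces better than microscopy.

Comb each dog for five minutes along a fixed route covering the neck, back, tail base, flanks, belly and groin, avoiding scabs, which also stain paper. Drop fleas into soapy water and count them. Scatter the debris on white blotting paper, add three drops of water and let it dry for ten minutes while you comb the next dog. Tap off the debris and score reddish brown halos as none, one to five, or more than five. Photograph each sheet, and clean the comb between dogs. With handling, allow about ten hours per round, probably over two days. If you can manage microscopy every round, examine half the debris in liquid paraffin and accept either positive, which may catch a few more.

Most counts will be zero, so make the main outcome the proportion of dogs with fleas or dirt, allowing for repeated measures and shared pens in the analysis. Keep the comb model, duration and time of day constant, and log treatments, baths, bedding changes and pen moves. Sample just before any routine flea dose, and buy enough identical combs for the year.

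If a pilot on a dozen dogs finds almost nothing, add sticky light traps overnight at fixed positions out of the dogs' reach. These are the better choice for comparing kennel blocks, or when the dogs are on effective preventives, but they cannot tell you about individual exposure.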